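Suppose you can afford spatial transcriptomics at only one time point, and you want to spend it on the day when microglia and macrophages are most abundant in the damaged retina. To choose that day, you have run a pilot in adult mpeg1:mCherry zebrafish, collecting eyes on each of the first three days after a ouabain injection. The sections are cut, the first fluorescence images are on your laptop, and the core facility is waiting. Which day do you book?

Choose the day from L-plastin counts, including cells with no red signal. The reporter catches virtually all leukocytes before injury but overlooks many apparent macrophages just afterwards. Nobody can promise you that it overlooks the same share each day, so the reddest day might not be the busiest. Immunostain your pilot sections, count positive cells with intact nuclei, and express them per 100 µm of retinal length. For each day, check that H&E shows mostly macrophage morphology, and use Mpx to find neutrophils, subtracting them if they are common. Then book the day with the highest count.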